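An anatomist aligning brain sections to an atlas naturally assumes that any gap between her matched landmarks is the software's fault. Yet the gap includes her own misplacements, which may dominate, and marking again won't expose a consistent mistake. A composite measurement overstates any single contributor, however reproducible it is.

**Worked case**

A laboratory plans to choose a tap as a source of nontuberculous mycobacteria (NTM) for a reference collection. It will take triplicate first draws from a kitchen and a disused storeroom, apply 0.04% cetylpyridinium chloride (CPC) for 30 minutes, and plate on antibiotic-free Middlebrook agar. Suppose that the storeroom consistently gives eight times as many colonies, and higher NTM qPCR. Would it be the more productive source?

The colony count is also a composite, and will overstate NTM if anything else grows. Other CPC survivors correspond to the anatomist's errors, and triplicates to her repeated marking. Where stagnation leaves a heavy background, NTM can fall below 10% of isolates, while cleaner taps reach 75% or more. An eightfold lead could thus vanish, leaving the laboratory subculturing mostly unwanted bacteria.

No choice is yet justified. CPC can lose selectivity even where qPCR is high, because NTM and competitors can accumulate together. Heterotrophic plate counts give better warning, with thousands of CFU/mL a rough sign of trouble. Identify at least 10% of colonies, randomly chosen, by MALDI-TOF, and check unidentified isolates by acid-fast staining or sequencing. Then compare the taps on presumptive CFU/L × (NTM isolates ÷ isolates analysed), calculated for each sample.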